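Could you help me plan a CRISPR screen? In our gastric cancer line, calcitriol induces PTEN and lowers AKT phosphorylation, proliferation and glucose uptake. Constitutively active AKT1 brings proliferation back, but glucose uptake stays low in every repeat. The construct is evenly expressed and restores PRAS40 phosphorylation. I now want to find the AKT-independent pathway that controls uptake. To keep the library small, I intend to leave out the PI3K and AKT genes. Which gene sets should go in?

Hold the library order, because you may be leaving out the answer. Raising PTEN can suppress all three AKT isoforms, and you restored only AKT1. If AKT1 supports proliferation while AKT2 supports uptake, you would get exactly these data. PRAS40 is a shared substrate, so its recovery cannot settle this, and neither can further repeats.

Do the following first.

1. Blot for AKT1, AKT2 and AKT3. Measure the phosphorylation of each with and without calcitriol, including in your rescued cells, to see which remain inhibited.
2. Without calcitriol, apply two distinct pan-AKT inhibitors separately, such as MK-2206 and capivasertib. Verify inhibition using substrate phosphorylation. If both lower uptake, suspect another isoform.
3. During calcitriol treatment, knock down the vitamin D receptor and PTEN, each in turn. A smaller fall in uptake places it downstream of them, although PTEN also affects signals besides AKT.
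4. Knock down each expressed isoform separately and confirm that its relatives are spared. Measure proliferation and uptake per cell side by side. This is the most informative experiment, because it shows whether proliferation follows AKT1 while uptake follows a relative. If single knockdowns do nothing, combine them to test redundancy.
5. Express the implicated isoform in active form during treatment. Knockdown shows that it maintains uptake, whereas rescue tests whether its inhibition explains the effect of calcitriol.

Then choose the screen. If steps two through four agree, calcitriol most likely lowers uptake through another AKT isoform, and step five checks that assignment. Any screen should then cover that isoform's regulators and substrates. If verified pan-AKT inhibition leaves uptake unchanged, or restoring all relevant isoforms still fails, a broad signaling and transport library aimed at a separate pathway is justified.

Meanwhile, write in your proposal that AKT1 was insufficient to restore uptake, and leave the family's involvement open.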